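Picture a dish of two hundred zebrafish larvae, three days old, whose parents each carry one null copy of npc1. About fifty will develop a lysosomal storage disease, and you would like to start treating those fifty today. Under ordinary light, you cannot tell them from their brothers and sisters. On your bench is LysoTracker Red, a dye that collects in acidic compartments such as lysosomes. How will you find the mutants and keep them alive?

We are all trained to stain and then hurry to the microscope before the signal goes. Here that habit lets you down, because normal fish have lysosomes too. At first the mutants have only a slight edge in brightness, and they are outnumbered three to one. You will pick some healthy animals, and three days later you will credit your drug for their health.

So let the fading work for you. In clean water, a normal larva loses the signal from its olfactory placodes, the two patches in front of its eyes. A mutant keeps it for hours, presumably because it has a larger lysosomal compartment. You are looking for the fish that are still bright two hours later.

At the bench, start with two rinses in egg water. Add LysoTracker Red DND-99 at one micromolar and leave the larvae in the dark for an hour, with known wild types in a second dish. Rinse three times. Now comes the part to underline: they spend two hours in dye-free egg water, in the dark, at 28.5 degrees. You cannot shorten that by rinsing harder, so budget a little over three hours altogether.

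Next, anesthetize a few at a time in tricaine at 0.16 milligrams per milliliter, and switch to red fluorescence. Look at your wild types. Have they faded? If not, change the water and come back later. If so, go through the clutch, keep the larvae with brilliant placodes, rinse them and plate them. From our dish you should get about fifty, almost all mutants. If you get a hundred, suspect that the dye has not cleared.

I should warn you that the evidence here is narrow, covering one allele at one age. In your own line, score at one, two and three hours, then genotype the bright and the dim. Ask what fraction of your picks were mutants, and what fraction of the mutants you caught. And whenever a fish seems cured, check its DNA.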